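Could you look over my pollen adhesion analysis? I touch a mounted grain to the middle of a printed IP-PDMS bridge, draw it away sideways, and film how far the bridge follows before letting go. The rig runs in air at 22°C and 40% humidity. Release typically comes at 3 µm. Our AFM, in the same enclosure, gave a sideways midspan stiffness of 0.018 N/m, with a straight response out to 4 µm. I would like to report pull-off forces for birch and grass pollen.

You can use the ordinary spring conversion. The main hazard with bridges like yours arises when they are calibrated dry and then used under liquid, where their stiffness can fall to roughly a sixth. Your calibration and your pollen measurements share the same air, so the stiffness you have is the one the grains pull against.

I would proceed in three steps.

1. Measure the midspan displacement from rest in the last frame before release. Make sure the bridge then returns to its starting position, since a lasting offset would suggest damage or drift.
2. Multiply by the measured stiffness, using F = kδ. At 18 nN/µm, your typical 3 µm release corresponds to 54 nN, within the range your AFM curves cover.
3. Repeat with several grains of each kind, keeping contact time, contact load and withdrawal speed constant.

There is no reason to apply an immersion factor or recalibrate in liquid. Give the temperature and humidity alongside your forces, because adhesion itself can depend on both.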